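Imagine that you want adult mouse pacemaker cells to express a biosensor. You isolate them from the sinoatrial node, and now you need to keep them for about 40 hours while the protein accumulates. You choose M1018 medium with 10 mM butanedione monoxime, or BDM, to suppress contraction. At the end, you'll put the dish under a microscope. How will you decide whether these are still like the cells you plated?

Most of us would hunt for a handsome spindle, and we'd find one. A few cells stay that way in BDM while the population around them grows shorter and rounder, just as it would without a drug. Give the cells 20 µM (S)-nitro-blebbistatin instead, and they hold on to both length and shape.

To see the difference, let chance choose your fields, and make them wide. Divide the elongated cells by all the cells, round ones too, and multiply by 100. Trace each midline for length. Then count cells per field, because a cell that floats away never gets scored.

Now, some laboratories do report success with BDM, so try this at your own bench. Share three isolations among no drug, BDM and the nitro compound, and score at 0 and 40 hours. If BDM works well and matches the alternative, keep it and test function. If nothing works, inspect your isolation, medium and doses. If the nitro compound wins, or you can't run the comparison, use it, and wash it out before you read your sensor.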